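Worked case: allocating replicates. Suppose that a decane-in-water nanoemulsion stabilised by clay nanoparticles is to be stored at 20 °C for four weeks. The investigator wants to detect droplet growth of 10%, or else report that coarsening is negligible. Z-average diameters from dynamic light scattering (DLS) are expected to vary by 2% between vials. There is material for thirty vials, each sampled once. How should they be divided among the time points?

A replicate calculation assumes that the measured quantity responds to the change being sought. Here that quantity is an average drawn from all sizes simultaneously. If every member of a population grows in proportion, the average follows. If the distribution changes shape, the average may respond weakly, however many samples are taken.

Setting 10% growth against 2% scatter suggests that a few vials would suffice, but it presumes that the z-average rises along with the droplets. In copolymer-stabilised dodecane nanoemulsions, growth of about this size in volume-average diameter can go almost unregistered. The cause is unknown, and a clay-stabilised emulsion may or may not behave similarly. If it does, the design will yield a confident but false finding of stability.

The vials should therefore be allocated to measuring whole distributions, since an unaltered z-average cannot rule out coarsening. A reasonable provisional scheme is six vials fresh and six in each of the four weeks, all examined by analytical centrifugation to separate the droplets by size. Use the fresh set to estimate the scatter in both the volume-weighted mean and the distribution's standard deviation, and calculate the replication needed from those figures. Record DLS polydispersity on the same vials. At each age, test for increased width as well as increased mean, and inspect the overlaid curves for a coarse tail or second population.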